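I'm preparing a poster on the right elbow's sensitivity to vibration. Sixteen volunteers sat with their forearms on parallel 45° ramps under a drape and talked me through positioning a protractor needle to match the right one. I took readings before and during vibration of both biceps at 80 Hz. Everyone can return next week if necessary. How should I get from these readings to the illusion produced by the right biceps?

A quick average would probably understate the right-only illusion in that posture by 2–3°, around a fifth. Left biceps vibration affects judgements of the right arm when the forearms are aligned, even though people answer with a needle.

Bring them back and add a position with the left ramp swung outward 90°, still sloping at 45°. That should remove most of the left arm's influence. In each position, run right-only and two-arm vibration at least three times, in random order.

Start trials with both arms' flexors contracting on the ramps for three seconds at 30–50% effort. Read the needle, vibrate at 80 Hz and about 1 mm for 30 seconds, and read it again before stopping. Wait for baseline recovery each time.

Score baseline minus vibrated elevation, then test whether the drop from right-only to two-arm vibration is greater with parallel ramps. Check that the left arm feels a similar illusion in both positions.

Report the right-only values with their postures. My estimate has only modest support, so don't use it to patch the old readings.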